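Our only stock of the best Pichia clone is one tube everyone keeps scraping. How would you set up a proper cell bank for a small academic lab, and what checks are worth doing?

Stop the scraping today and make a two-tier bank, with a master that is rarely touched and working vials that are used once. Allow about two weeks, including testing.

1. Without thawing the tube, streak onto YPD and grow for two to three days at 30 °C. Streak a selective plate too, for example 100 µg/mL Zeocin if that is your marker. Keep the original frozen.

2. Pick four to six isolated colonies and compare expression in a small induction, keeping uninduced patches of each. This is the most valuable check, because a single colony could be a variant that has lost copies. Choose one that matches your historical yield.

3. Grow it from the patch overnight in 25 to 50 mL of YPD. Mix seven volumes of culture with three of sterile 50% glycerol to give 15%.

4. Fill 10 to 20 master cryovials with 1 mL each and freeze at minus 80 °C in an insulated box. Keep swirling while dispensing, as yeast settles quickly.

5. Grow one master vial the same way to make about 50 working vials. When ten remain, make more from another master.

After a few days, thaw one vial from each bank. Plate dilutions for a baseline viable count, expecting at least ten million colonies per mL. Check purity by microscopy and on antibiotic-free YPD at 30 °C and LB at 37 °C, since selection can hide contaminants. Confirm the insert by PCR, sequence it once from the master, and repeat the expression test. Copy number by qPCR is worthwhile for a multicopy clone, but genome sequencing is usually unnecessary.

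If the first streak shows bacteria, restreak a clean yeast colony twice. If expression is poor, screen another 20 colonies, plus any old plates, before retransforming.

Label vials with strain, bank and date, and put one person in charge of the masters and the log. Store a few in another building, so that one freezer failure cannot cost you the clone.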